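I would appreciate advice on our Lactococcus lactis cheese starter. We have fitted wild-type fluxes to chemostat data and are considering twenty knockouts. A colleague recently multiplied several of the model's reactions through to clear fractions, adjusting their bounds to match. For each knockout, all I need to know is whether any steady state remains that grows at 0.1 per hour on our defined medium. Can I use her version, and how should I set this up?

Yes, use her version with a routine feasibility test.

Multiplying reactions through causes trouble when a solver ranks states by a sum over fluxes, such as their total distance from the wild type. The multipliers become hidden weights, which can change the winning state and its growth. One then needs a distance based on metabolite turnover.

You are asking only whether a state exists, so nothing is ranked. Any solution of the old model becomes a solution of hers once each edited flux is divided by its multiplier. Both files must give the same verdict.

First, set the exchange bounds to your medium, require all internal metabolites to balance, and constrain growth to 0.1 per hour. Confirm that the intact model is feasible. Then shut the reactions lost in each knockout, allowing for isoenzymes, and solve with a constant objective. Record whether a solution exists. You will not need the fitted internal fluxes.

A feasible result means that the network permits such growth, although regulation may keep real cells from achieving it.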